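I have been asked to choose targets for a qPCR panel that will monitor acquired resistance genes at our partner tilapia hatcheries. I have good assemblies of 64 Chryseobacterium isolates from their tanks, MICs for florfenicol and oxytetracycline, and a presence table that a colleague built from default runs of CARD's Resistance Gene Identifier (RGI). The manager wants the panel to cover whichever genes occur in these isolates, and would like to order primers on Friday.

A panel copied from that table could omit a gene that is common in the tanks, and we would never test for it again. Default RGI reports only Perfect and Strict hits. Some bitscore cutoffs are so tight that a full-length floR at 99% protein identity lands in the hidden Loose category. If such a variant dominates here, every carrier could look negative. I need to rebuild the table before choosing targets.

First, I will repeat `rgi main` on all assemblies with `--include_loose`. I won't rely on `--include_nudge`, which promotes hits with at least 95% identity regardless of length.

Next, I will filter protein homolog hits in every category to at least 80% identity and 80–120% of reference length, confirming that each alignment spans most of the reference. These starting values are unvalidated, so I will sort by identity and look for a gap above the background. Intermediate hits need inspection, as do those with `Best_Hit_Bitscore` just below `Pass_Bitscore`.

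Then I will run ResFinder on every assembly, keeping imperfect matches. Intact genes supported by both tools become targets, and direct alignment settles disagreements. Nearby mobility genes and atypical GC content would support acquisition.

I will compare the calls with the MICs and search the annotation and accessory genes wherever resistance is unexplained. Those candidates go on a separate list. Point mutations need their own analysis, and the manager should know that carriage does not guarantee resistance.

There is little evidence on how often RGI misses genes, so I will test the pipeline on a known variant carrier if we have one. Genes still missing will be recorded as "not detected", with versions and thresholds. Only then will I design primers, using the alleles our isolates actually carry.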